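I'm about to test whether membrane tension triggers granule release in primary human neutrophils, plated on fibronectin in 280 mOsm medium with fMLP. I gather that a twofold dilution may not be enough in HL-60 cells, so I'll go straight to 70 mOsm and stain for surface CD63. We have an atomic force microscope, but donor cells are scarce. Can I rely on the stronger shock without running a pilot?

No. The tension response isn't established for primary neutrophils. In adherent HL-60 cells given chemoattractant, 140 mOsm leaves polarity in place with no detectable rise in tether force, and 70 mOsm raises force while erasing polarity, but results are mixed between labs even for that line. Treat 70 as the first candidate and spend one preparation testing it.

1. Incubate the cantilever with 2.5 mg/ml concanavalin A for an hour. As starting conditions, keep the neutrophils on fibronectin at 30°C in RPMI, 2% FBS and 10 nM fMLP, and match these in the granule assay.
2. Lower the tip at 1 µm/s and press with 100 pN for 5–10 seconds. Pull back 10 µm at 10 µm/s and wait. The jump in force when the tether snaps is your measurement. Discard multiple tethers and any lasting beyond 15 seconds.
3. With baselines recorded, add water equal to V(280/C − 1), for dish volume V and target osmolarity C. Run 70 mOsm, 140 mOsm and an isotonic addition, all at constant fMLP.
4. Return to those cells as soon as possible and again at five minutes. Rounding or CD63 staining cannot tell you whether tension rose.
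5. Turn each force F into apparent tension with T = F²/(8π²B), assuming that bending rigidity B stays at 2.7 × 10⁻¹⁹ J.

Should 140 raise force, use it and spare the cells the harsher shock. Should only 70 work, try values in between and settle on the mildest that does. If force rises at neither, verify the assay and move to stretch.

Adding water also changes things such as ion concentrations, so confirm any granule release mechanically. Begin with a 40% radial stretch on fibronectin-coated PDMS, using neutrophils plated on pre-stretched PDMS for comparison. Give your next donor sample to the force pilot, and start the CD63 experiments at the dose it supports.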